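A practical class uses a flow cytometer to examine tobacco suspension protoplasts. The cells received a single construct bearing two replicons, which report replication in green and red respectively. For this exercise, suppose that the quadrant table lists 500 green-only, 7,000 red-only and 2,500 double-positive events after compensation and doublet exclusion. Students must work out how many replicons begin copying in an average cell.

Use all three fluorescent quadrants to solve for each colour separately, as these questions show.

**Question 1. What are the founder mean and the green share?**

Under independent Poisson founding, the fraction of red cells lacking green is exp(−λg). Thus λg = ln(1 + doubles/red-only) = 0.305. Likewise, λr = ln(1 + doubles/green-only) = 1.792. Their sum is λ ≈ 2.1, of which green contributes about 15%.

**Question 2. A quarter of the fluorescent events show both colours. Why not report 4 artanh(0.25) ≈ 1.0?**

That conversion requires equal colour shares. Replicons that enter on one molecule need not start replicating equally often. When red dominates, many cells with several founders are purely red, and the conversion mistakes this for scarce founding. Here it loses half the answer.

**Question 3. Which quadrant limits precision?**

The green-only quadrant does, being the rarer single-colour class. If it were empty, λ would have no finite upper bound. Collect enough events to populate it, and recalculate the share for every transfection.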